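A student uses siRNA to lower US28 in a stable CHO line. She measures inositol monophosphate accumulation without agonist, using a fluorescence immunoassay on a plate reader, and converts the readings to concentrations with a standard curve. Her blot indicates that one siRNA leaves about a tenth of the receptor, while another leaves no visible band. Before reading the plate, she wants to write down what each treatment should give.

**1. Most people would first predict 10% activity for the first siRNA. What is a better estimate?**

She should expect roughly half. US28 can show an apparent receptor reserve without ligand, probably because a small amount nearly saturates the downstream machinery. Changing the knockdown method or detector would not remove such a limit within the cell.

**2. Should she predict zero for the second siRNA?**

No. A missing band means only that the protein is below the blot's detection limit, and that much receptor can still signal strongly. Her zero must come from receptor-negative or knockout cells.

**3. How can she get a dependable figure for her own assay?**

The estimate comes from limited radiolabel evidence, so she should titrate the siRNA and measure protein and signal together. After correcting for cell number, she calculates S = (treated − background)/(control − background), using nontargeting siRNA as the control and receptor-negative cells as background. She then fits S = R(1 + K)/(R + K), where R is the protein fraction remaining and K is the expression giving half the plateau, and checks the low end before interpolating.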